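Read hastily, the salt sensitivity of yeast lacking PMR1 says that damage to this gene can't explain evolved salt resistance. Yet the exact evolved mutations, which look disabling, do confer resistance. Possibly they leave a protein with residual or altered activity.

Catalytically dead polymerase also defies expectation. Added to replication complexes containing human polymerase delta, it fails to shorten DNA synthesis runs and may extend them, possibly by stabilising the helicase. Both cases warn that an apparently inactive protein may still be doing something.

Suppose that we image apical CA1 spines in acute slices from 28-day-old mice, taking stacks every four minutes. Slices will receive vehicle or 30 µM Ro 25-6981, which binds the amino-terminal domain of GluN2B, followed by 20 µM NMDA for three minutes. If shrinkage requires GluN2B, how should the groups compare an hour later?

Predicting protection would equate inhibiting the subunit with removing it, although any function the drug spares can carry on.

- **The compromised component** is the mutant yeast protein, the dead polymerase or, here, the drug-bound receptor.
- **The apparent loss** is gene function, DNA synthesis or, here, about half the NMDA receptor current.
- **The surviving activity** is uncertain in the first two, but here it is known to be agonist-driven signalling through the GluN2B tail.

Expect both groups to lose about 15% of spine volume. This invites the false conclusion that GluN2B is unnecessary, although deleting it largely abolishes shrinkage.

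No analogy could tell you which function matters. It is a fact about this receptor that shrinkage needs agonist binding and proceeds without ion flow. To test the requirement, replace the allosteric drug with conantokin-G, which competes for the GluN2B glutamate site. Give 2 µM for 40 minutes before recording and throughout, and expect the loss at 50–60 minutes to fall to around 4%.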